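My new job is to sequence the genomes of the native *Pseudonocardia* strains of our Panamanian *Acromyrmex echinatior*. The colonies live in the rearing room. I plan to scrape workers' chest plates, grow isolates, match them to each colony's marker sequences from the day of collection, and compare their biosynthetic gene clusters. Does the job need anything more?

A hasty list of everything growing on captive ants could mislabel bacteria seen only in captivity as natural partners. Captive *Mycetomoellerius zeteki*, for example, can carry *Amycolatopsis* that wild workers' plates lack. To describe a wild community, I would need field workers, with plates and guts sequenced separately.

But I only want the native strains of Panamanian *Acromyrmex*, and those resist replacement. Other bacteria can join them, but my routine identification will sort those out. I'll isolate from the rearing room colonies and sequence as planned.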